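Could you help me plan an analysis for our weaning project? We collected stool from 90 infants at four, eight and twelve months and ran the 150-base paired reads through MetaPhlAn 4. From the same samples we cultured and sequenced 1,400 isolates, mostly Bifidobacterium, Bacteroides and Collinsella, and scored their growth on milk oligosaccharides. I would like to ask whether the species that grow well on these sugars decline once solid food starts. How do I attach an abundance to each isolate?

The key job is to learn which species-level genome bin (SGB) MetaPhlAn reports when it is given each organism. It is tempting to use the closest reference genome, but MetaPhlAn decides from marker genes, and a whole bin of isolates can come out under another SGB within the same database release. Your growth scores would then be paired with zeros or with another organism's trajectory.

Begin with draft labels. Compare the isolates by FastANI with each SGB's centroid, or a representative if it has none, from the release you used. Take the top hit if identity is over 94% and more than 30% of query fragments match. Those are practical thresholds for gut bacteria.

Next, build a test set containing every isolate that missed the thresholds and a random handful from every bin, however convincing its matches. Three to five each is a sensible guess that has not been validated. Checking only doubtful hits would miss bins that match well and still get reported elsewhere.

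For each test genome separately, generate paired 150-base reads at tenfold coverage with ART's HiSeq 2500 model. Process them exactly as you did the infant samples, with the same version, database and settings. One SGB should dominate. If several are substantial, suspect contamination or ambiguous markers.

Now cross-tabulate draft and MetaPhlAn labels. Leave agreements alone. When a bin's tested isolates all receive one alternative, apply it to the untested members too. When they vary, run the entire bin and judge each isolate. Those that missed the thresholds take MetaPhlAn's answer, and those with neither label are excluded. Count your disagreements, as there is no established rate to expect.

Save both labels and the final one, and join using MetaPhlAn's full identifier, including any group suffix. Before modelling age, recheck anything you grew often but never detected. If its simulated reads are also missed, its abundance is unknown.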